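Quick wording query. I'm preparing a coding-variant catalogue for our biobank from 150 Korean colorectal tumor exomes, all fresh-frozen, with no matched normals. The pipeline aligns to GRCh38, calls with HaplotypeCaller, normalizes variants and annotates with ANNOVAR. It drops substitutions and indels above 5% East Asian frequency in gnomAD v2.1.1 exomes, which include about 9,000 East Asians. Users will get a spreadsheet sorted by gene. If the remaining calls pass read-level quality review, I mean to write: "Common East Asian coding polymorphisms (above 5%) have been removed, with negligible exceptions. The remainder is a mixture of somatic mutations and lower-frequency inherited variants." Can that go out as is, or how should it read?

The first sentence depends on what it means for a variant to survive the filter. Either its East Asian frequency is at most 5%, or the lookup failed to find it. The wording holds only if failed lookups of common alleles are negligible.

Sampling is an unlikely cause. About 9,000 East Asians supply 18,000 chromosomes, so a 5% allele should appear roughly 900 times at a well-covered site. Korean frequencies can differ from the pooled figure, but the claim specifies East Asians. Normalization handles most differences in indel representation, and the second sentence already acknowledges the inherited variation left by having no matched normals.

The genome build is harder to dismiss. These calls are on GRCh38, whereas gnomAD v2.1.1 was called on GRCh37 and reaches the newer build by liftover. Most sites transfer correctly, but some regions were rebuilt and some reference alleles changed. Where reference and alternate have exchanged places, a common GRCh38 variant may have no matching record. Coding sequence missing or misassembled in GRCh37 can likewise lack a usable frequency. The filter would retain those variants as though they were rare.

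Read-level review would pass many of them because they are real inherited alleles. Although a small share of all sites, they could recur in dozens of the 150 tumors and, in a spreadsheet sorted by gene, resemble mutation hotspots. Their number here is unknown, but even a few could mislead users.

Do not release it as is, because the build mismatch creates a substantial risk that common polymorphisms remain. Refilter against gnomAD v4, which is native to GRCh38, then write: "Variants matching gnomAD v4 records above 5% East Asian frequency were removed. The remainder includes somatic mutations and inherited variants, some of which may be common polymorphisms not captured by that database."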